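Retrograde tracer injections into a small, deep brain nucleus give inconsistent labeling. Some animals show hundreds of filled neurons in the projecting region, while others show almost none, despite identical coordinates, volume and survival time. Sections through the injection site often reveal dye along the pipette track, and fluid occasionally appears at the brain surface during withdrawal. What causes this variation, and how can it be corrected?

The likeliest cause is reflux. Tracer escapes up the pipette track, leaving a variable dose in the nucleus.

Use a glass pipette with a 15 to 25 µm tip, inject about 20 to 50 nL at 10 to 20 nL per minute, wait ten minutes, and withdraw slowly. Watch the meniscus to confirm delivery, since a clog can release suddenly. If leakage persists, deliver Fluoro-Gold or cholera toxin B by iontophoresis, typically at 2 to 5 µA positive current, seven seconds on and off, for ten minutes.

Targeting error may also contribute. A faint, centered deposit suggests reflux, whereas a strong, displaced one calls for better skull leveling or revised coordinates. Score injection sites blind to the counts, and exclude misses and heavy track spills, which label inputs to overlying structures.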